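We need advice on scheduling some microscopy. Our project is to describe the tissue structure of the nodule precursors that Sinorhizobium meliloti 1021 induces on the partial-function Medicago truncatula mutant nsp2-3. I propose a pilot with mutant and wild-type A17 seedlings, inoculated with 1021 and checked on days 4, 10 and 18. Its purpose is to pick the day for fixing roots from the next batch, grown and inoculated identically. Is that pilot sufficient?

It is. A second bacterial strain becomes necessary when someone wants to say which stage the mutation impairs in general. That is because nsp2-3 gets off to a late start with 1021 but shows no visible early delay with Sinorhizobium medicae WSM419, even though A17 keeps pace with both.

You are choosing a harvest date for nsp2-3 with 1021, and the pilot measures exactly that combination. Whatever causes the delay will also be present in the batch you section. Timing with another partner would not alter your date.

Inoculate five-day-old seedlings at an optical density (OD600) of 0.1. On each planned day, note the stage under the microscope and count precursors and nodules. Expect the mutant to show no precursors on day 4, precursors alone on day 10, and undeveloped nodules by day 18. The A17 plants, with young nodules on day 10, will confirm that the inoculation worked.

Run the pilot with 1021 alone, and fix the next batch on the day that offers the most suitable precursors.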